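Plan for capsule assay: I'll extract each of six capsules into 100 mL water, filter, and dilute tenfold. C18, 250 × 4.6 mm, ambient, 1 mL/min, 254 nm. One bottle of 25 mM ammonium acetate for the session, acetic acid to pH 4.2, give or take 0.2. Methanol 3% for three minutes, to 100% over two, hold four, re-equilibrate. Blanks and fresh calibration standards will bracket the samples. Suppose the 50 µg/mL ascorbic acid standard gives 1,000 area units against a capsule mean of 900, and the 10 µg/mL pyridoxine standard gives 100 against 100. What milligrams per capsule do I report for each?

Let's get the scale first. Each capsule goes into 100 mL and is diluted tenfold, so 1 µg/mL in the vial represents 1 mg per capsule. Our areas imply 45 µg/mL ascorbic acid and 10 µg/mL pyridoxine. Even the undiluted extracts are far below either solubility limit.

Now we look at pH, because 4.2 sits almost on ascorbic acid's first pKa. A shift of 0.2 changes the ionised fraction by roughly eleven percentage points, which can alter retention and absorbance. But that tolerance applies between preparations, and our standards and samples share one bottle. Could the sample overwhelm the buffer? We inject roughly 0.26 mM ascorbic acid into at least 25 mM acetate, about a hundredfold excess. Both therefore see the same pH, and the effect cancels.

Next we consider oxidation. Air-saturated water holds roughly 0.25 mM oxygen, against 2.6 mM ascorbic acid in the extract and 0.26 mM after dilution. There is enough oxygen to matter, particularly in the vial, so the rate decides it. In clean, mildly acidic water, appreciable loss generally takes hours, although copper or iron would speed it up. Preparation takes minutes, so prompt injection should keep losses small. Six runs with blanks and re-equilibration could take a few hours, however, so we should prepare extracts near their turn or keep them cold and dark. Reinjecting the first at the end will show any drift. Nothing given suggests a substantial loss.

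We can therefore use the direct ratios. Ascorbic acid is 900/1,000 × 50 = 45 µg/mL, and pyridoxine is 100/100 × 10 = 10 µg/mL. We report 45 mg ascorbic acid and 10 mg pyridoxine per capsule, stating the pyridoxine as free base or hydrochloride according to how the standard's concentration was expressed.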